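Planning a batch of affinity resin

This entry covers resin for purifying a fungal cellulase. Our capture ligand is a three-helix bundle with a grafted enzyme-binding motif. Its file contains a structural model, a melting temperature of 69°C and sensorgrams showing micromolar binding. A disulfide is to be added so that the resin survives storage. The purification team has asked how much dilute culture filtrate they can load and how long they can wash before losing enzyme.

1. Postpone the loading and washing calculations. Both depend on binding, and even a scaffold-only disulfide far from the motif can strengthen it more than tenfold, possibly by realigning helices that were already folded.
2. Measure the motif's natural source protein after mutating the contacts that the graft omits. This shows roughly how much affinity remains to be gained.
3. List interhelical pairs throughout the bundle with Cβ distances of 3.5–4.5 Å and χ3 near ±90°. Leave contact and motif-shaping residues intact, because binding needs them.
4. Make three ligands, crosslinked respectively across the far ends of the motif-bearing helices, near the junctions, and from motif to third helix. The distant site can win, but there is too little evidence to predict when.
5. Remove covalent dimers, since they can mimic tighter binding.
6. Scout each ligand and the parent from 5 nM to 50 µM, then run twofold dilutions around each estimated KD. Extend dissociation times so that slow off-rates are measurable.
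7. Choose by KD and off-rate, and plan loading and washing from that ligand's own values. Confirm on a small column, including elution, because tighter binding also makes release harder.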